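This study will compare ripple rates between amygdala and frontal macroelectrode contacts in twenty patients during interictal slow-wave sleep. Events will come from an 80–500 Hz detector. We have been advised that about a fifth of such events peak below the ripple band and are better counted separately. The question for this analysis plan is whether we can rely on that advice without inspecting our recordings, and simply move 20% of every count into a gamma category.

We will not apply a fixed correction. The effect itself is dependable: in sleep recordings from mesial temporal and neocortical macroelectrodes, roughly a fifth of detections peak under 80 Hz despite steep filters and spike rejection. However, that is a pooled figure, which need not describe a given patient or our detector. Nor does a low peak prove pure gamma, because a ripple may accompany stronger slow activity. We will therefore proceed as follows.

1. A Stockwell transform will be computed from one second of unfiltered EEG surrounding each event. Its power spectrum will be read at the Hilbert envelope maximum of the filtered trace.

2. The peak will be sought across 60–500 Hz, since an 80 Hz limit excludes lower answers in advance. Any 60 Hz line noise will be treated first. Peaks on the lower boundary will be marked as inexact.

3. We will identify the trough between 40 Hz and the peak, and the closest local maximum beneath it in frequency. Acceptance requires a trough-to-peak power ratio below 0.8 and a peak-to-lower-maximum ratio above 0.5 for the envelope's entire half-maximum width. Events peaking beyond 500 Hz will be dropped as possible sharp artifacts. These rules exclude troughless spikes but leave sub-80 Hz events in.

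4. A reviewer will examine about 50 accepted events from each patient. Where almost none peak below 80 Hz, standard labels will stand.

5. In the remaining patients, a low-peaking event will be confirmed as slower if it has several regular raw cycles exceeding 12.5 ms, retains its peak after correction against adjacent baseline, and lacks a distinct peak above 80 Hz.

Any secondary analysis of seizure onset will use all accepted events, since separation has not been shown to improve localization. For the regional comparison, our initial approach will be to report confirmed slower events as gamma, using each patient's actual counts.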